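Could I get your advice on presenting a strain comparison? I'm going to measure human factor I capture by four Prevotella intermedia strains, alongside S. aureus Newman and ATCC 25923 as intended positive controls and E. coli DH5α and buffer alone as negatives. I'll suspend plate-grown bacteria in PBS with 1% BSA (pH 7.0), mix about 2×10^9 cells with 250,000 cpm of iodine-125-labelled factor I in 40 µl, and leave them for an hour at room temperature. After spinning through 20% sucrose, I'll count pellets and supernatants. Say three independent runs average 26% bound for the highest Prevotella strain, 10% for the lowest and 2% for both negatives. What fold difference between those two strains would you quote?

The first thing I notice is that both negatives give 2%. Since buffer alone matches E. coli, that looks like tracer carryover, which contributes to every pellet. Dividing the raw values gives 26/10, or 2.6, but removing that floor leaves 24% and 8%, a ratio of 3.

I also wonder whether the BSA could be masking some binding. To distort this ratio, it would have to compete for factor I sites more on one Prevotella strain than on the other, and nothing here suggests that. It is a routine blocker, present at the same concentration throughout, and both strains bind well above background in it. Even if it dampened binding by the S. aureus controls, their values don't enter this calculation, so I'd leave the buffer as it is.

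I'd quote about threefold, and write: "Factor I binding differed approximately threefold between the highest and lowest strains after background subtraction (24% versus 8% of total counts)." Plot the three runs with the negatives alongside so readers can see the spread.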